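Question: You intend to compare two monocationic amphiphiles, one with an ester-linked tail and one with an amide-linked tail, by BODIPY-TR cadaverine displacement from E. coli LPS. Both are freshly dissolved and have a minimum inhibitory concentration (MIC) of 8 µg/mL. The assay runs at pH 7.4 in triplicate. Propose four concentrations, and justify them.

Model answer: These compounds are partly oily, and such materials can cluster when concentrated, so their apparent effect may shrink. A plant extract can damage cell membranes at low doses yet seem safe at high ones, possibly because its harmful components come out of solution. Here, high doses could make strong binding look weak, and favour the wrong linkage.

Although the evidence covers few compounds, displacement can be considerable at a quarter of the MIC, whereas fluorescence can turn downward from about twice the MIC, even below the critical micelle concentration. Mixed amphiphile–LPS micelles probably quench the liberated probe, so a normal LPS-free control is no assurance. I would use 1, 2, 4 and 8 µg/mL, verify that both responses increase throughout, and compare them at equal molarity.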